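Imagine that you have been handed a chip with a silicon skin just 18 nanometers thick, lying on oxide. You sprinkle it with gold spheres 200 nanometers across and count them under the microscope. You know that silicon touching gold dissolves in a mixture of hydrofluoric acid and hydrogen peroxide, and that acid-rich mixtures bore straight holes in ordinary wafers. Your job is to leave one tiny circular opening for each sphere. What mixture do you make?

Most of you would divide the HF concentration by the sum of HF and peroxide, and accept anything above 0.7. Here, even 0.985 can let you down. Give those spheres about 150 millimolar peroxide and they wander, carving slits narrower than ten nanometers and sometimes micrometers long. We think the oxide floor denies them a way down while the oxidant keeps them working. The width limits itself, but the length does not.

So choose the peroxide first, and aim for about 20 millimolar with the HF still concentrated. That means 160 volumes of water, 320 of 49 percent HF and one of 30 percent peroxide, freshly mixed. Protect any oxide on the back, and apply 10 to 20 microliters for a minute. This acid can kill through a small patch of skin, so every HF precaution applies.

The evidence behind that recipe is narrow and qualitative, which is why you check. Look across several micrometers in the SEM. If you see slits, halve only the peroxide and try again. Circular hollows in the underlying oxide tell you that the openings are round.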